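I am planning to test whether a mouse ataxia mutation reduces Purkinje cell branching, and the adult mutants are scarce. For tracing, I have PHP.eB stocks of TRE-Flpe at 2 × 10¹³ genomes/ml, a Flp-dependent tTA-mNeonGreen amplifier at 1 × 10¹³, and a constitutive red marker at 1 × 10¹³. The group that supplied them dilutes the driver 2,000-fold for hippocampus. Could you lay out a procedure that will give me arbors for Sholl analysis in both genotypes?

Establish a cerebellar driver dose in wild-type mice first, starting about a hundred times above the hippocampal dose. An infected neuron becomes bright only after leaky Flpe activates an amplifier and starts positive feedback. Purkinje cells need far more driver to do this, so the borrowed dilution could leave you with nothing to trace.

1. Aim for a driver:amplifier ratio of 1:30. The ratio equals (driver titre × driver volume ÷ dilution factor) ÷ (amplifier titre × amplifier volume).

2. Mix 3 µl amplifier, 1 µl driver diluted twentyfold and 1 µl marker diluted twofold. Your ratio is then (2 × 1 ÷ 20) ÷ (1 × 3), or 1:30.

3. Make 1:10 and 1:100 mixtures by diluting the driver about 6.7-fold and 67-fold. Hold the amplifier at 60% of the volume. Do not dilute the complete mixture, as activation declines nonlinearly with genomes per cell.

4. Inject about 250 nl locally, with replicate animals for each ratio. The 1:30 starting point comes from limited work, and this pilot is your check. Retro-orbital delivery is not a useful substitute.

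5. At three weeks, image native fluorescence and count green cells among red Purkinje cells. Expect something like one in ten, sometimes just one or two per section, along with some granular layer interneurons.

6. If red is strong and green is scarce, raise the driver. If red is weak, investigate delivery or tropism. Consider another serotype if the cells remain unlabelled.

7. Choose the ratio giving separable arbors slightly away from the crowded centre, and confirm that it works in mutants.

8. Use the same interval and lobule for both genotypes, trace intact arbors blind, and compare Sholl profiles with the mouse as the replicate. Check cell health if you wait longer, because prolonged tTA and Flpe expression may be toxic and could confuse your comparison.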